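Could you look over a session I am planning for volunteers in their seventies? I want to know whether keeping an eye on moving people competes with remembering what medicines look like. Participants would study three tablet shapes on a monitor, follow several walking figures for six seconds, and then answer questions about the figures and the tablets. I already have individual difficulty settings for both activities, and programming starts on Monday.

Change the timeline before Monday. With walking sandwiched inside the tablet delay, volunteers may favour the figures and sacrifice the shapes, making tracking seem immune despite your difficulty settings.

Introduce the tablets and mark the target figures on the same screen. Hide the shapes and marks during walking. When the figures halt, present the tablet test and highlighted figure at once. Then reveal which one question counts, chosen randomly. Compare each score with matching trials where only that activity matters.

Evidence for this arrangement is limited and concerns colours and dots, so pilot it and inspect each volunteer's two costs.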